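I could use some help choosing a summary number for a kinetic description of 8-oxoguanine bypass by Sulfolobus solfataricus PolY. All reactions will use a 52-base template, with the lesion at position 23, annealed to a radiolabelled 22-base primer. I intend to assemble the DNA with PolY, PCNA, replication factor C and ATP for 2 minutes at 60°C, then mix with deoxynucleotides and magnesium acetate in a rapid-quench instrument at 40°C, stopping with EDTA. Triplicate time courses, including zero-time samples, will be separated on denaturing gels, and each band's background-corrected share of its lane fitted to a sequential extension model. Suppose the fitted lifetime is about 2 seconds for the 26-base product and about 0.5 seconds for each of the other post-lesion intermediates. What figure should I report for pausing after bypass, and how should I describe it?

If your description proved wrong despite clean zero-time lanes and good fits, the likeliest cause would be attributing the pause to the lesion. Local sequence can change incorporation rates severalfold, and every reaction uses the same damaged template. That limits claims about cause, but leaves the measured position and duration intact.

Another step the gels cannot verify is assembly. Replication factor C needs magnesium for normal clamp loading, so if magnesium first arrives at mixing, PCNA may not be preloaded. However, a slow start would mainly affect primer disappearance, and would hardly create a delay confined to the fourth product. Describe the reactions as containing PCNA without assuming that every complex carries it.

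Finally, PolY might dissociate and rebind at 26 bases, which would look like a bound enzyme waiting. That is plausible for a Y-family polymerase, but an apparent lifetime covers both cases, provided the band rises and then clears as fitted.

Report the roughly 2-second apparent lifetime of the 26-base intermediate, with its fitted uncertainty, and give the fourfold contrast alongside it. Averaging all the post-lesion steps would hide the localised pause. You could write: “At 40°C, extension paused three nucleotides beyond 8-oxoguanine, with an apparent lifetime of about 2 s (0.5 s⁻¹ for extension from 26 to 27 bases), compared with about 0.5 s (2 s⁻¹) at the other post-lesion positions.” You would need a matched undamaged template only to go further and call the pause lesion-induced.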